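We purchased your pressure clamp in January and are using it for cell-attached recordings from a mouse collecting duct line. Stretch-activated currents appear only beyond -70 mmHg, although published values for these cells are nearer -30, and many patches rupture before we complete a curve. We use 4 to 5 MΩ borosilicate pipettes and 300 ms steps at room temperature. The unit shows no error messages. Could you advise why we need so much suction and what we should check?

The most likely cause is pipette size. These channels respond to membrane tension, which depends on both pressure and patch radius, so the small patches in 4 to 5 MΩ tips need more suction. Try 1.5 to 2.5 MΩ pipettes, lightly fire-polished, or match those in the published work. Alternating the two sizes on one day should show quickly whether this explains the difference.

The next possibility is the condition of the patch. Strong suction during sealing can inactivate channels such as Piezo1, so aim to seal with no more than about 10 mmHg and return to zero promptly. Leave at least 10 seconds between steps, and try a prepulse of +5 mmHg for about 5 seconds to relieve resting tension. Culture conditions matter too, because confluent, polarised cells can have a stiff apical cortex and few accessible channels. Match the published substrate and days after plating, or try subconfluent cells.

A pressure delivery fault is less likely, since your patches are rupturing, but it is quick to exclude and may not trigger an error. Connect an independent manometer at the pipette holder and command 0, -20, -50 and -80 mmHg. A constant difference suggests a zero offset, which you can correct following the manual. Low or slowly settling readings suggest a leak or obstruction, so inspect the holder gaskets, keep the tubing short, and check for liquid in the line.

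To complete more curves, shorten the steps to 100 to 200 ms, use 10 mmHg increments, keep the patch potential moderate, and stop once the current plateaus. If these are Piezo1 currents, about 10 µM Yoda1 in the pipette is a useful positive control and should lower the pressure required.

If the pressure at the holder still differs from the command by more than a few mmHg, please send us those readings, the serial number and a pressure monitor trace so that we can assess whether the unit needs recalibration.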